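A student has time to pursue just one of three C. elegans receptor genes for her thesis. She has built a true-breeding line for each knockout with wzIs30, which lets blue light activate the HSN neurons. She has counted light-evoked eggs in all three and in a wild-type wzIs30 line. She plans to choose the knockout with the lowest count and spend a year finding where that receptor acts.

**Why might her ranking mislead?**

Homozygous wzIs30 sometimes disturbs HSN development. A particularly susceptible knockout could rank lowest through neuronal damage, which the wild-type control would not cancel.

**Which animals should she rank instead?**

She should use heterozygotes. For each genotype, including wild type, she mates wzIs30 homozygous males to otherwise identical nontransgenic hermaphrodites and tests the fluorescent daughters.

**What must she verify before committing?**

She must inspect HSN morphology by YFP in all four genotypes, because the damage rate is unmeasured. Persistent abnormalities would prevent attributing low counts solely to signaling.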